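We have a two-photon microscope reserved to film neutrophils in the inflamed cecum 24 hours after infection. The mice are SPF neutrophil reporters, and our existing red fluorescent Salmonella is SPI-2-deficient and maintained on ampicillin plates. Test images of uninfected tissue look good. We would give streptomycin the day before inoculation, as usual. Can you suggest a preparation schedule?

Pretreat with ampicillin instead. The microbiota left by streptomycin can allow heavy colonization with hardly any day-one colitis, even with SPI-1 intact, so you might have few neutrophils to film.

Verify the strain's resistance, then gavage 20 mg ampicillin sodium salt in 50 µL sterile water once. Give 5 × 10^7 CFU orally 24 hours later, and image the following day.

Colonies vary, so rehearse with this exact fluorescent strain. Fecal lipocalin-2 should climb from a low baseline to well over 200 ng/g, with cecal histology to match.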